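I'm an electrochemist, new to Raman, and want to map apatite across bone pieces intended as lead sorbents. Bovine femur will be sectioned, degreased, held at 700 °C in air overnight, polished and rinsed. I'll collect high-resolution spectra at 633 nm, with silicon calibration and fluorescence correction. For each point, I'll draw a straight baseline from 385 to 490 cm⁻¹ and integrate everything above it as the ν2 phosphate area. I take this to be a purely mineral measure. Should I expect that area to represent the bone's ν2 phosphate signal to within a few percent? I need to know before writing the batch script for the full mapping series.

The first issue is whether the window contains the whole band. Apatite's ν2 components lie near 430 and 450 cm⁻¹, and firing at 700 °C sharpens them as the crystals grow. Anchors at 385 and 490 cm⁻¹ should therefore clip only a small, fairly constant part of the tails, while staying well clear of ν4 near 580 to 610 cm⁻¹.

Next comes anything else that could contribute inside the window. Collagen would matter in untreated bone, but an overnight firing in air should remove it, along with char, from sections that end up white throughout. Any tricalcium phosphate would overlap, although mature bovine bone at this temperature should remain overwhelmingly hydroxyapatite. Traces of calcite or calcium hydroxide have their main low-frequency bands below the window. Alumina, if used for polishing, has a band near 418 cm⁻¹, but residue after rinsing should affect isolated points at most.

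The background could also bend between the anchors. Fired bone can luminesce through trace elements, but at 633 nm this window spans only about 4 nm, so broad emission will be nearly straight across it. Narrow rare earth emission is more troublesome with 785 nm excitation, and samarium and europium, which can emit near 650 nm, are poorly excited at 633 nm.

Finally, focus, porosity and crystal orientation will change the area from point to point. These alter the phosphate signal actually collected, so they limit its interpretation as a concentration without making the integration wrong.

The area can therefore reasonably be expected to represent the ν2 phosphate signal to within a few percent, given adequate counts, with more confidence in its mineral origin and consistency than in complete capture of the tails. The script can go ahead as planned, with each anchor averaged over several channels so that noise does not tilt the baseline.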